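Anyone counting bridges between fetal mouse germ cells would assume that the standard marker, TEX14, labels them all. It accumulates only after a bridge forms, however, so young bridges go uncounted and connections seem to multiply with age.

Similarly, an antibody that detects peroxide-oxidized PTEN enzyme can barely see the form produced by S-nitrosocysteine, probably because its binding site is masked. Oxidation then reads low. Both reagents are trusted with more forms than they recognize.

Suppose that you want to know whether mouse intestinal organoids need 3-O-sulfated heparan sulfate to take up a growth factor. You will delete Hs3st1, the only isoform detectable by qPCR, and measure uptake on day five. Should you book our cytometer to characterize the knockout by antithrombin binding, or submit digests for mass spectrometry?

The cytometry would let one binding protein speak for a whole family, and members lacking its recognition site would be scored as missing. Antithrombin, like TEX14, marks a subset: it binds only certain 3-O-sulfated motifs. Your organoids could look fully depleted, and you could dismiss a modification that uptake needs.

We recommend mass spectrometry. Cultured knockout cells can keep most of their measured 3-O-sulfated material despite undetectable transcripts and background antithrombin binding. In organoids this is only a suspicion, so send both genotypes. We digest purified heparan sulfate with heparin lyases I and II and quantify disaccharides and tetrasaccharides against carbon-13 standards covering several motifs. If uptake is unchanged, report that Hs3st1-dependent, antithrombin-binding sites are dispensable, and list the surviving structures as untested.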